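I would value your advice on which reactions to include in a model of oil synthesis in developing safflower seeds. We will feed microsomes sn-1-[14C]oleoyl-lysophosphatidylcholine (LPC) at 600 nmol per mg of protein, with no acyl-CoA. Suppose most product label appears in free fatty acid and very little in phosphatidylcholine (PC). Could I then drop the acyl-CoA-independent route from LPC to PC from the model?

Those counts come from reactions competing at the dose you supply. Near the native LPC level these membranes make mainly PC, whereas a large excess can, on limited evidence, yield mainly fatty acid and obscure transacylation.

Measure their LPC, then compare 1 and 10 times that amount with your dose, using equal protein and a heated blank and stopping before depletion. Total the PC with and without diacylglycerol, its probable product, and verify substantial sn-2 labelling with phospholipase A2. Keep the route for now, and let the assay near the native level decide.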